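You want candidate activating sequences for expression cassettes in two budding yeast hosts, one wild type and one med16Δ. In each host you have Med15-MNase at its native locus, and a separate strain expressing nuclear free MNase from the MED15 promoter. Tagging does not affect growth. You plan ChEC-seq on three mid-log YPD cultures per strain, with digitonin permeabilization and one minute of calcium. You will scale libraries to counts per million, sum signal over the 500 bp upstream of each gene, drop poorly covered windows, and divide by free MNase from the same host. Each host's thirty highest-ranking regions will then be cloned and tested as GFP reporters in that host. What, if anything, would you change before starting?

The output is two shortlists, each ranked within one host and then tested by reporter in that host. The mapping therefore only has to enrich for useful sequences, and it need not measure absolute occupancy.

The calcium time could affect that ranking. With a few seconds, specific cuts would be sparse and handling differences would dominate. With twenty minutes, the best sites would be exhausted while background kept accumulating, so their ratios could flatten or even fall. One minute should sit toward the early, useful part of that curve for a coactivator. Some compression among the strongest sites would mostly reshuffle regions that get cloned anyway.

A 100 bp window would miss many activating sequences, whereas 2 kb would regularly take in neighbouring genes. Five hundred suits compact yeast promoters, and losing a few distal elements matters little when only thirty candidates are wanted.

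Counts per million would conceal a global loss of recruitment in med16Δ. However, scaling multiplies every ratio in a comparison by the same factor, leaving the order intact. Accessibility could also differ between hosts, but each has its own free MNase control, expressed from the matching promoter. Tiny denominators could create false winners, which the coverage filter and three cultures should largely prevent.

The more interesting concern is that losing Med16 can uncouple the Med15-containing tail from the rest of Mediator. Cleavage in the mutant could then mark activator binding without equally productive transcription. That would undermine a claim about complete Mediator occupancy, but here it could only lower the hit rate, and the GFP measurements test activity directly. Normal growth also makes a seriously disruptive tag unlikely.

I would start as planned, with no change to the design. While processing the data, I would confirm that each host's top thirty rank highly in the individual cultures before ordering primers. I am fairly confident that both lists will contain useful activating sequences, although I expect cleavage rank to predict reporter strength only loosely.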